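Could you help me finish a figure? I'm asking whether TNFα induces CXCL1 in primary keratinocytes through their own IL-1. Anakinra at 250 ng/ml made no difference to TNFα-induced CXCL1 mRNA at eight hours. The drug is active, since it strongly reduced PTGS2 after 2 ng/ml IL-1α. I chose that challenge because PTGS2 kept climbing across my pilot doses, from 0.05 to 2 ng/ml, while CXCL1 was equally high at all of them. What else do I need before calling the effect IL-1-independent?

CXCL1 was already at its ceiling at your lowest pilot dose, fortyfold below your challenge. Anakinra could remove 97.5% of that challenge's activity, lowering PTGS2 substantially, and leave CXCL1 untouched. The same could be happening with endogenous IL-1. Here is what I would do.

First, measure CXCL1 in your existing cDNA from the IL-1α plus anakinra wells. If it is still high, you have not shown adequate blockade.

Second, extend the eight-hour dilution series until CXCL1 reaches baseline, into fractions of a picogram per milliliter if necessary.

Third, and most importantly, raise anakinra until CXCL1 stays near baseline against a fully inducing IL-1α dose that covers what your cultures might supply. Check viability as you go.

Then repeat vehicle, TNFα and IL-1α with and without that concentration. Add IL-1α knockdown as a cross-check, measuring cell-associated and released protein.

You can claim independence from the IL-1 receptor here if TNFα still induces CXCL1 fully while IL-1α no longer can. Until then, the legend should say that an IL-1 contribution is unresolved.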